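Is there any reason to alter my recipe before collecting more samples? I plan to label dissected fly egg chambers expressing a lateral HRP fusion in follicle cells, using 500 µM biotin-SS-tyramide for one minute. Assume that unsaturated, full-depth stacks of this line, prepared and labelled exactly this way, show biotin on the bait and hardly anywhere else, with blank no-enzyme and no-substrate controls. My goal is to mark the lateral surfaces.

No, your recipe can stay. Cutting substrate or reaction time is called for when biotin lands away from the bait. With apical or lateral HRP baits in follicle cells, standard conditions are known to put most of it in the basement membrane.

Blank controls alone wouldn't exclude that, but the stacks you describe would. They cover the whole depth without saturation, use your actual bait and preparation, and place the label where you want it. That leaves no mismatch to correct. Collect your samples at 500 µM for one minute.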